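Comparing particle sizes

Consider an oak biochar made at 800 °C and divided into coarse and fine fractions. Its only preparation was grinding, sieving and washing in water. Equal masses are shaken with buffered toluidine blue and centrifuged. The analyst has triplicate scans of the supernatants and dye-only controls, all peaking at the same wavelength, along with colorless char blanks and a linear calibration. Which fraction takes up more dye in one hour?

The ordinary calculation is appropriate here. Supernatant readings can mislead when biochar has been strongly oxidized with nitric acid or a harsh nitric/sulfuric mixture. Such material may release brown fragments that appear to bind dissolved dye and move its band about 35 nm to longer wavelengths, an effect no char blank corrects. This oak char was never chemically oxidized, so that cause is absent, as its colorless blanks and unmoved peaks bear out.

Take each supernatant's absorbance at the dye's usual maximum and subtract the matching char blank. Use the calibration to convert the result to the residual concentration, Cf. Convert the dye-only control in the same way to obtain C0, which allows for any dye lost to the tube walls. Then calculate

percent adsorption = 100 × (C0 − Cf)/C0.

Work out each replicate separately, and report the mean and standard deviation for both fractions, together with the dose, pH and starting concentration. The fraction with the higher percentage takes up more dye in one hour, provided the difference clearly exceeds the scatter among replicates.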